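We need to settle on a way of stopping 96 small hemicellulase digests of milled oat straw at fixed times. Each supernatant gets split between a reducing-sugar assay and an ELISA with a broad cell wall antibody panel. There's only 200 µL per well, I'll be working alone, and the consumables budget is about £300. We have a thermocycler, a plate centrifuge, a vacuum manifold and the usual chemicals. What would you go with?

I'd filter off the straw at each time point, split the filtrate, and stop the two portions separately. Filtering ends release from the solids across the plate at once, whereas heating the slurry can extract extra polysaccharide. With un-pretreated straw, even five minutes at 95°C can also remove much of the soluble arabinogalactan and RG-I signal. Protein-linked glycans probably precipitate, so filtering before heating may not protect them.

Use 0.45 µm low-binding 96-well filter plates, a small pack of which should fit your budget. Transfer with a multichannel and wide-bore tips, then spin into a chilled collection plate at about 1,500 g for three minutes. The centrifuge usually recovers small volumes better than the manifold, with less foaming. Give each time point its own digest plate and stagger the starts so that stops are at least 15 minutes apart.

Expect roughly 150 µL back. Put 20 µL straight into alkaline PAHBAH or DNS reagent, which stops the enzyme, and develop it in the thermocycler alongside xylose standards. Freeze the remainder promptly. For the ELISA, thaw on ice, dilute in cold PBS and coat overnight at 4°C. Diluting 100 µL twentyfold gives nearly forty 50 µL wells. Leave BSA out of the digests, as it competes during coating.

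The weakness is that cold only slows the enzyme, which can keep trimming soluble polymers into pieces too small to coat. Check this first by splitting a few filtrates, with and without enzyme, and heating half at 95°C for 10 minutes before spinning and running the whole panel. If heating preserves more xylan signal in the digests and leaves other epitopes intact, add it after filtration. If it helps xylan but costs you pectin or arabinogalactan signal, heat only the portion for the hemicellulose antibodies.

Should the filters clog, spin the digest plate at 3,000 g for five minutes and draw off 120 µL instead. Keep alkali out of the ELISA portion, since it strips the acetyl and methyl esters that affect antibody binding.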